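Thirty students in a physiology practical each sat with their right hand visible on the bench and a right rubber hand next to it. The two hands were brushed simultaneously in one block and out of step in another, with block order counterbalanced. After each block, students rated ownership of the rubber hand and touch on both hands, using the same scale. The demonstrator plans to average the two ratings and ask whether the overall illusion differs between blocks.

Write each rating as a personal baseline plus a condition effect plus noise. Subtracting one block from the other removes the baseline, leaving an ownership difference O = a + e₁ and a touch difference T = b + e₂.

Their average, D = (O + T)/2, has expectation (a + b)/2. If both errors have standard deviation σ and correlation r, its standard deviation is σ√((1 + r)/2). Its standardized effect is therefore (a + b)/(σ√(2 + 2r)), compared with a/σ for ownership alone.

Averaging hurts when b is near zero, because touch then contributes noise without signal. That can happen when the control is a wrong-sided rubber hand, which lowers ownership but may leave touch on both hands intact.

Here, however, the rubber hand is a right hand throughout, and only timing changes. Both sensations depend on seen and felt strokes coinciding, so a and b should both be positive. When they are similar, the average is about as sensitive as either item, or better.

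The demonstrator's plan stands. Calculate D for each student, then t = mean(D)/(SD(D)/√30), with 29 degrees of freedom.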